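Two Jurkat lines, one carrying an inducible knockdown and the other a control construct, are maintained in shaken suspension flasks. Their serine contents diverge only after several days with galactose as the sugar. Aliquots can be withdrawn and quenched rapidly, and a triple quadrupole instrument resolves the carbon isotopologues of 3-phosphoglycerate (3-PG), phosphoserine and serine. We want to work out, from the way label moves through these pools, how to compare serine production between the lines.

Add [U-¹³C₆]glucose directly to the galactose cultures and sample within 10–30 minutes. The reason follows from a simple balance.

Let p be the labeled fraction of 3-PG, and let f be that of a product with pool size Q, made at rate v. Treating the pathway as one step and the pool as steady gives

df/dt = (v/Q)(p − f).

For roughly constant p, the solution is

f = p[1 − exp(−vt/Q)].

Three things follow. First, every difference between lines is multiplied by p. Galactose enters glycolysis slowly and glutamine contributes little to 3-PG, so labeling either risks a p too small to work with. Nothing in the equation requires the label to come from the growth sugar, and glucose raises p quickly.

Second, t must be short. Prolonged glucose exposure would erase the galactose phenotype, whereas a block established over days can survive minutes. Replacing the medium would also perturb the cells, so the tracer goes into the medium already present.

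Third, at early times f/p is approximately vt/Q. Dividing by p therefore roughly corrects for unequal precursor labeling, and pool sizes are needed to interpret what remains.

The procedure is then as follows.

1. Grow at least three flasks per line in unlabeled galactose for about 72 hours, seeded to reach matching densities.
2. Withdraw unpulsed aliquots for pool sizes.
3. Inject a small volume of concentrated tracer, using the least that gave good 3-PG labeling in a pilot.
4. Quench aliquots at 10 and 30 minutes.
5. Correct for natural abundance and calculate each fraction as M+3 over the sum of M+0 through M+3.
6. Verify that p is substantial and comparable, then compare f, or f/p if p differs. Use 10 minutes if phosphoserine saturates, and 30 if medium serine dilutes the label.

Lower f at equal p indicates a block beyond 3-PG. Here v describes the handling of newly supplied glucose, so it is not the absolute flux on galactose. Persistence of the block is an assumption with limited testing, and a rapidly reversed defect would be missed. Check it by looking for high 3-PG and low products in the unpulsed aliquots.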